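Dear colleague,

A mouse's lung contains carbon monoxide before any drug is given. A medicine that slowly releases the gas can therefore work without measurably lifting the total, probably because its small contribution disappears into that variable background. Insisting on a rise could mean rejecting an effective dose.

Something related happens when a visual neuron is probed with flickering bars. Many inputs answer each bar together, and their individual shapes vanish in the combined response, although models show that those shapes can determine which motion the cell prefers. In both examples, the whole is a poor witness to its parts.

Now to your project.

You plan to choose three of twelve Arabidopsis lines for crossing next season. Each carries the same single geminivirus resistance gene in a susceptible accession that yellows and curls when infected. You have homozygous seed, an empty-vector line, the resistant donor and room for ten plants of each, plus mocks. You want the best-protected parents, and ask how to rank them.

Overall sickness is also a whole made of parts. A symptom that ignores the gene would supply the background, as the lung's own gas does, and an overall grade would blur your lines' differences as the neuron blurs its inputs. You could end up ranking mostly on curling and throwing away your best parents. A line with just one resistance gene can be almost free of chlorosis, and hold at least ten times less viral DNA, while curling like a susceptible plant.

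The drug researchers must turn to a different readout, but you can inspect your components directly. Keep two blind scores, one for yellowing and one for curling. Take them near days 10, 14 and 28, since early greenness may not last. Use qPCR to calculate control load divided by line load. Then choose the lines that combine the greatest reduction with a repeatable improvement in either symptom over the empty vector, even if the donor looks far healthier.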